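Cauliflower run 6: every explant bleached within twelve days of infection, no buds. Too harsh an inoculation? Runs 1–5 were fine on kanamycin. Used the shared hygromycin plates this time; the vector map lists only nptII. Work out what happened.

The hygromycin almost certainly killed them. The nptII gene gives resistance to kanamycin and related antibiotics such as G418, but hygromycin resistance needs hpt. With only nptII on the vector, even successfully transformed cells had no protection, which fits every explant dying within twelve days. Harsh inoculation usually causes browning, soft tissue or overgrowth, and five good runs give you no reason to change that step.

To confirm it, check the plate label or batch record, and make sure run 6 used the same construct as before, with no hpt (also written hph or HygR) in its T-DNA. You don't need a separate experiment.

For run 7, I'd do the following.

- Go back to kanamycin at the concentration used in runs 1 to 5, keeping the strain, OD and co-cultivation unchanged.
- Pour your own plates with your usual hormones and the antibiotic for clearing Agrobacterium, since shared plates may differ in those too. Add the antibiotics once the medium has cooled to about 50 to 55 °C.
- Include one plate of uninoculated explants on kanamycin, which should give no lasting green shoots, and one without selection, which should regenerate well.
- Add one plate of inoculated explants with the clearing antibiotic but no kanamycin, which tests the inoculation directly.

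In the unlikely event that run 7 also fails, those controls will tell you where to look. If both unselected plates do badly, check the medium and seedlings. If only the inoculated one does, halve the OD and limit co-cultivation to two days. If both do well but nothing survives selection, check the kanamycin concentration and confirm the plasmid in your Agrobacterium by colony PCR.

Fully bleached explants won't recover, so discard run 6 and sow again now. Any spare explants from that infection that never went onto hygromycin are still worth putting on kanamycin. Marking the plate sleeves with both the antibiotic and its resistance gene will help prevent a repeat.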